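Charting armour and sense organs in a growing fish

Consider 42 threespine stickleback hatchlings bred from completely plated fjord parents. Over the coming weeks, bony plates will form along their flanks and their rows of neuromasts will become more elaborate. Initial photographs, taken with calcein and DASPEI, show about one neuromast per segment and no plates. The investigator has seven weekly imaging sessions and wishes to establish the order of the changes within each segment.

A neuromast count records only the organs that took up dye, and DASPEI labelling is reported to become unreliable in sticklebacks stained repeatedly. Weekly double staining could therefore postpone the apparent arrival of new neuromasts or imitate the normal disappearance of a plate's original one. Calcein, by contrast, can be applied weekly.

Accordingly, reserve seven individually housed fish for calcein alone, at 0.2% for 10 minutes, followed by two washes and imaging under light anaesthesia. Use their progress to pace the sampling of the remaining 35, five at a time. Each sampled fish receives calcein and, one or two days later, its sole DASPEI treatment, at 0.025% for 15 minutes. It is then rinsed, imaged and withdrawn.

Arrange the sampled fish by plate count and tabulate each segment's plate status against its neuromast pattern. Expect calcification to precede off-midline neuromasts, although this composite sequence cannot establish causation.

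Support for the restriction is anecdotal and varies among laboratories. Verify it by comparing repeatedly treated fish with newly stained siblings of matching stage across all seven sessions.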